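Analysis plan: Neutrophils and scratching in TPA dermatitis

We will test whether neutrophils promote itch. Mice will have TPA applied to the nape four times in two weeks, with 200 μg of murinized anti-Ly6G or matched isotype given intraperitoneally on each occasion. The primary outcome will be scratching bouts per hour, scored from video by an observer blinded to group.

Cell counts will be analyzed before behavior. Near-total neutrophil removal by this antibody comes with elevated blood monocytes in TPA dermatitis, so neutrophil loss is insufficient validation.

Both populations will be quantified with counting beads in blood 24 hours after each injection and in nape skin at termination. Neutrophil gates will omit Ly6G. We will report differences from inflamed isotype controls as absolute numbers with confidence intervals. A larger monocyte percentage will not count as a gain, since a shrinking denominator can produce it.

The regimen will be accepted alone if neutrophils are absent and the intervals exclude a meaningful monocyte increase. An increase in either compartment will trigger a second cohort, given 200 μg of rat 1A8 or its isotype on the same schedule. That cohort must show stable monocytes and substantial terminal skin depletion, because mice can neutralize rat antibody. Its residual neutrophils make a null result less informative, so the cohorts will be interpreted jointly.

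With concordant scratching results, we will consider monocyte excess an improbable explanation and report the finding. With discordance or failed validation, we will defer the claim and test genetically neutropenic mice, using identical counts.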